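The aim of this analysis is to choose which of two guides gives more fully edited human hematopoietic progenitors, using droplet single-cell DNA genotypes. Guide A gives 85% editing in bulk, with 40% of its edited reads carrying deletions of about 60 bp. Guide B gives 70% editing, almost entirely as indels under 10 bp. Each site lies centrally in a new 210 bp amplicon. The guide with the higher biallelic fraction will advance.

We will establish allele recovery before ranking the guides. Ranking directly on genotype calls could penalize A, because short single-cell amplicons can under-represent deletions above approximately 40 bp without any loss of primer sites. Its deletion product is about 150 bp, beneath our provisional 170 bp threshold.

Expected reported editing will be E × (1 − L), where E is bulk editing and L is the long-deletion share of edits. This gives 51% for A, while B stays near 70%, so detection alone could reverse their order. If missed alleles are excluded instead of scored as unedited, dividing by (1 − E × L) gives about 77% for A. Cell numbers will be based on 51%.

Because support for this bias is narrow, these estimates will not be used to correct results. A paired bulk and single-cell pilot will compare allele frequencies by indel length for each guide. If long deletions are selectively depleted, we will review junction reads, per-cell depth, and uncalled cells, and evaluate a longer amplicon. The biallelic ranking will remain provisional until those deletions are recovered.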